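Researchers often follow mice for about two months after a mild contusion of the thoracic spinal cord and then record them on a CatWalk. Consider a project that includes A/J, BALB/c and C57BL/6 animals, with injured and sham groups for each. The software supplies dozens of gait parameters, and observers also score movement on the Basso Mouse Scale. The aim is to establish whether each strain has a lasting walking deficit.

**1. Would regularity index serve as the main outcome for all three strains?**

No, because an outcome must distinguish injury from the strain's ordinary gait. Intact A/J mice can have regularity of only about half the maximum, together with abnormal print positions and short strides. Judged against a norm of 95–100%, even their shams seem injured. Judged against those shams, injured mice can seem recovered despite a clear open-field deficit.

**2. Which outcomes should be chosen, and how are they obtained?**

For A/J, name girdle support as primary and four-paw support as secondary, since weight can be redistributed without step order getting any worse. Girdle support counts periods when the only paws down are the front pair or the hind pair. Each support value equals 100 × time on that combination / total time analyzed.

For BALB/c, candidates are reduced diagonal support, increased print position and regularity index. For C57BL/6, they are increased print position and a wider hindpaw base of support. Stride length is a weak candidate in all three.

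These preferences rest on sparse evidence from young adult males at eight weeks. They particularly need checking in females or at earlier times.

**3. How should the experiment be run and interpreted?**

Begin with a pilot of sham and injured mice from each strain at the planned endpoint. Verify plantar stepping, without which the analysis is unsuitable, and downgrade any measure on which shams resemble injured animals. Use the pilot estimates to allow about 16 × (SD/difference)² mice per group, giving 80% power at two-sided α = 0.05.

In the main experiment, average no fewer than three uninterrupted crossings per mouse. Test against concurrent shams of the same strain, allowing for change in either direction. See whether differences persist after accounting for speed, as slower walking raises multi-paw support. Finally, consult the Basso scores. Continued open-field impairment with a null gait result points to an insensitive readout.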